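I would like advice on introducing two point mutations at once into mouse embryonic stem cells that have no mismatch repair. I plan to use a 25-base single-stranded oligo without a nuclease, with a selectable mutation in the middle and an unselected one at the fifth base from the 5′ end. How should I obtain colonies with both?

Order phosphorothioates at linkages 5–6, 6–7 and 7–8, and make the selectable base a locked nucleic acid. Unprotected, your outer mutation will usually be missing from selected colonies, and it is still lost with a capped 5′ end. Those three linkages can take double mutants from around 10% to around 90%. To see how much your own locus gains, transfect with and without them, count selected colonies per cell plated, and sequence about 20 from each. Keep the simpler oligo if it retains both mutations, or use the protected one if it clearly wins on retention and yields enough.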